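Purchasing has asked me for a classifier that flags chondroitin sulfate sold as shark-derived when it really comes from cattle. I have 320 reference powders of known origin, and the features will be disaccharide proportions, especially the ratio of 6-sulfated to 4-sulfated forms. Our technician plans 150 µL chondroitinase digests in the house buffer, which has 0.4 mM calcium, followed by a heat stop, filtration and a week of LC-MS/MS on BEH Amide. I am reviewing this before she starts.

My best feature is a ratio of isomers, so the classifier depends on keeping their peaks apart. The heat stop does nothing for that. When calcium-containing digests are injected without EDTA, this column reportedly soon loses its resolving power. I could end up training on injection date and accusing an honest supplier.

I will ask her to add EDTA to 2.5 mM between digestion and heating, including in standards and blanks. The volume is digest volume × 2.5 / (stock mM − 2.5), which makes 7.9 µL of a 50 mM solution. Powders may carry minerals, so I will add specimen calcium × specimen volume / digest volume to the buffer's 0.4 mM and make sure EDTA stays in excess, with room for magnesium.

We also need regenerated cellulose filters, because PEG-like material can wash out of polyethersulfone and polypropylene plates. Scanning a filter rinse for peaks 44 Da apart will reveal it.

Only one laboratory's experience supports the column claim. Before training, I will plot a pooled control's isomer resolution and ratio against injection number and rerun any stretch that drifts.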